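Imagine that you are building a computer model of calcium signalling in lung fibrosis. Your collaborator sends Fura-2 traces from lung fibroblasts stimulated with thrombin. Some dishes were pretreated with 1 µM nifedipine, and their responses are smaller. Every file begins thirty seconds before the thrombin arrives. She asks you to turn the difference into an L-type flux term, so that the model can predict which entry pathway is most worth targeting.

A calcium response is measured from a baseline, and a blocker can move that baseline. Nifedipine, even at 1 µM, can raise cytosolic Ca²⁺ in lung fibroblasts. A lasting rise can shrink the calculated response, and a passing one may drain stores. Her files start too late to reveal either, so you could end up modelling a channel that isn't there. The evidence in fibroblasts is thin and the mechanism unsettled, which is why you ask her for new recordings.

First, have her depolarise the cells with about 50 mM KCl, removing an equal amount of NaCl, and then confirm that they respond to thrombin. If thrombin works and potassium doesn't, an L-type term is hard to justify, and nifedipine adds little.

Second, and this is the recording you are really missing, have her watch the drug arrive. She should image fresh cells for two minutes without it and then throughout five to ten minutes with it, treating vehicle controls identically. Ultraviolet light destroys nifedipine, so she should shield the reservoir and take brief ratio pairs every five to ten seconds.

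Third, subtract each cell's pre-drug mean from its background-corrected 340/380 ratio. Does the change exceed noise and vehicle? Does the 340 signal go up while the 380 goes down? Then the rise is real, and the thrombin difference cannot become your flux term. Subtracting a drug-only trace won't help, because arithmetic cannot refill a store. She needs a structurally unrelated blocker, also tried alone.

If the trace stays level, she can add thrombin with nifedipine still flowing and compare peak and plateau against that day's vehicle runs, counting dishes as replicates.

Include the term only when depolarisation produces entry and a blocker with no effect of its own reduces both that entry and the thrombin response. Failing that, explore store-operated and TRP pathways by removing and restoring extracellular calcium.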